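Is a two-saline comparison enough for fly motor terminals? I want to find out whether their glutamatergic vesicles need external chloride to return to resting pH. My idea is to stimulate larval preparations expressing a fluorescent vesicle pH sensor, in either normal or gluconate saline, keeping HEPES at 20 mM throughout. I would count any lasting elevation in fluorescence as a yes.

I'd add gluconate in 5 mM HEPES and methanesulfonate in your usual buffer, each paired with an equally buffered chloride saline. In cultured mouse hippocampal neurons, gluconate plus 20 mM HEPES leaves glutamatergic vesicles incompletely acidified even though the chloride control recovers. Either change restores full acidification, with only a slowing left over. Your design would score that plateau as a false yes. My suspicion is that fly terminals could fool you the same way, and the extra salines are cheap. Run them, and count only effects that appear with both replacements.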